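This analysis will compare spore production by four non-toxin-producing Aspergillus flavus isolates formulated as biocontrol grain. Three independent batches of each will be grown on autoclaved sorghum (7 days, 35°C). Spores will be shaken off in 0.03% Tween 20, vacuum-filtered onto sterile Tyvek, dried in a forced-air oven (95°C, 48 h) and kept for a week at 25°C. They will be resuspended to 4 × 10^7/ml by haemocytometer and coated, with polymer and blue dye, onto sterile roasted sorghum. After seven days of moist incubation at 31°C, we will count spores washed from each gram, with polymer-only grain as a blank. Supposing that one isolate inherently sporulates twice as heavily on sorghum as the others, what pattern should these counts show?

A count of spores washed from grain includes both new spores and those you coated on, alive or dead. It measures sporulation only if the inoculum germinates and grows, so the step that worries me is drying at 95°C for 48 hours.

Aspergillus flavus conidia tolerate desiccation, but they are not especially heat resistant. They will enter the oven wet, when they are most vulnerable, and then stay hot for two days. Drying gives some protection, but I would expect few or no survivors. Any rare survivors could colonise scattered grains, making yield depend on chance and heat tolerance.

Nothing before incubation would reveal this. Dead conidia look much like live ones in a haemocytometer, so you could still prepare 4 × 10^7/ml, and the sterile grain supplies no other inoculum. The polymer-only blank lacks coated spores, so even a completely dead coating could read above it. For a rough illustration, 10 ml of suspension per kilogram deposits 4 × 10^5 spores per gram, orders of magnitude below a well-sporulating culture.

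I therefore expect no twofold pattern. All four isolates should give similarly low counts, at or below the number applied and perhaps below detection, with no visible growth. To see the real difference, use fresh spores or dry them at room temperature over desiccant, check germination, and coat equal viable doses. Include a day-zero wash to measure carry-over, and if you need dry weights, oven-dry a separate aliquot.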